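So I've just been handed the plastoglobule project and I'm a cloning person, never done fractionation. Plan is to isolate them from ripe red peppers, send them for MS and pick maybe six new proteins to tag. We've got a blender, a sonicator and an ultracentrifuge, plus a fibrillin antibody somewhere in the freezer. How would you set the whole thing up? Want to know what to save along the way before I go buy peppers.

I'd isolate chromoplasts, sonicate them and float the plastoglobules. Do one practice prep to test the antibody, then three independent ones for MS.

Keeping everything cold, briefly blend 200 g of flesh in 50 mM HEPES pH 7.5, 330 mM sorbitol, 2 mM EDTA and protease inhibitors. Filter through Miracloth, pellet at 5,000 g for 10 minutes and wash. Resuspend in buffered 45% sucrose, sonicate in short pulses, overlay with 38, 20, 15 and 5% sucrose, and spin overnight at 100,000 g in a swinging bucket. Collect the red top layer and refloat it.

Save homogenate, chromoplasts and every gradient fraction, including the pellet. Blot for fibrillin, expecting some in denser fractions because pepper also makes carotenoid fibrils. Send chromoplast, membrane and soluble samples for MS too. Fibrillin should be abundant in the float but may barely enrich, so don't set a cutoff from its ratio. Pick six consistently abundant proteins, skipping obvious contaminants. Favour enriched ones, especially if fibrillin enriches strongly, but consider an unenriched one too.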